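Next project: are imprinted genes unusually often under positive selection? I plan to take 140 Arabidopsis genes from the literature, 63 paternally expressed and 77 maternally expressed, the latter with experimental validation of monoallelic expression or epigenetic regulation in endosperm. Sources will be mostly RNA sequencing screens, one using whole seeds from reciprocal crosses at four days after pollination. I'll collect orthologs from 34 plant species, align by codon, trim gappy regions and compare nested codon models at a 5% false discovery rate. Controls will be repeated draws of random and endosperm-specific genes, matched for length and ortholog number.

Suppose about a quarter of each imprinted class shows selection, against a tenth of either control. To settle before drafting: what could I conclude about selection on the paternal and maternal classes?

I first want to know what separates these genes from their controls besides imprinting. Length and ortholog number, two main determinants of power, are matched, and the endosperm draws address the tendency of reproductive genes to evolve quickly.

One error would not cancel between the classes. Whole seeds at four days contain abundant maternal seed coat, whose transcripts can mimic maternal imprinting but not paternal imprinting. However, the maternal genes have additional validation in endosperm, which should remove most impostors. Any remaining ones would probably behave like ordinary genes and pull the rate towards a tenth. To create the excess, they would have to be both numerous and unusually selected: even if a fifth of the list were false, about 85% of those would need to test positive. That is implausible.

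I also wonder whether alignment errors cancel, since faster-evolving genes misalign more often and gap trimming does not remove every mistake. But artifacts would have to supply roughly nine extra paternal hits and eleven extra maternal hits beyond those in identically processed controls. Inspecting the selected codons is worthwhile, though I would not expect it to erase that much.

I could therefore conclude that both classes show positive selection about 2.5 times as often as comparable genes, with roughly 16 paternal hits against 6 expected and 19 maternal hits against 8. Endosperm expression alone does not explain this. There would be no evidence that the classes differ, although a modest difference could be missed. I would describe an association with imprinting in Arabidopsis, since the test establishes neither parental conflict as the cause nor imprinting in the other species.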